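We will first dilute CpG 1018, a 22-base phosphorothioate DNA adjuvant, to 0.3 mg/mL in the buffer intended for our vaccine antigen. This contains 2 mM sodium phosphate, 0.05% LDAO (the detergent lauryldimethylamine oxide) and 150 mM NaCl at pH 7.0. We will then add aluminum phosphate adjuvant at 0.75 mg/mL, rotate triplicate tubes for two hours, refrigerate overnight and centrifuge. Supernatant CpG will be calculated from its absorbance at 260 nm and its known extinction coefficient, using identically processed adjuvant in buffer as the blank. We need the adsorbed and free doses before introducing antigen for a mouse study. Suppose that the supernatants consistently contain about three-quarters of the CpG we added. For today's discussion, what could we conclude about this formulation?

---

Three-quarters remaining means about 0.225 mg/mL in the supernatant and 0.075 mg/mL missing. Can I trust that measurement? LDAO absorbs little at 260 nm, the processed blank covers residual adjuvant scattering, and CpG absorbs strongly enough to read accurately after dilution. Was there time to bind? Two hours of mixing and a night in the cold should be ample for a short oligonucleotide.

Is the missing quarter necessarily on the aluminum phosphate, then? That surface is usually negative at pH 7, as is CpG, and buffer phosphate competes for exchange sites. I would expect weak adsorption, so another route into the pellet could account for much of the loss. The blank contains no CpG, and the extinction coefficient cannot tell me whether CpG stays soluble in this buffer overnight.

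Could the detergent bring it down? LDAO is mostly neutral at pH 7, but its amine oxide becomes cationic on protonation, with a pKa near 5. That suggests only about one percent is charged, yet micelle formation and contact with a polyanion both favour protonation. At 0.05%, LDAO is about 2.2 mM, around or above its critical micelle concentration, while CpG supplies roughly 0.9 mM of backbone charge. Neutralising a quarter of that would take only a tenth of the detergent. The salt will weaken the attraction, but the relatively hydrophobic phosphorothioate backbone could favour association. Such complexes might sediment without any aluminum, and would do so consistently across triplicates. Results on such precipitation differ between laboratories, and I am unsure that it happens here, but it is plausible enough to undermine the subtraction.

My reading is that about three-quarters of the CpG is unadsorbed and at most a quarter is adsorbed, possibly much less. Before assigning mouse doses, I would process CpG identically without aluminum phosphate, both with and without LDAO, measuring absorbance at the start and after centrifugation. Full recovery would support calling that quarter adsorbed, whereas a similar loss with LDAO alone would point to detergent precipitation.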